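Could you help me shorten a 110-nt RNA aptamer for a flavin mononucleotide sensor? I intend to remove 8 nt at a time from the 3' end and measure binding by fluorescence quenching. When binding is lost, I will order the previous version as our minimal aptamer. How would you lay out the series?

Plan to continue beyond the loss of binding. A retroviral RNA stability element in chicken cells loses activity over several 3' cuts, then regains it with deeper ones. Your aptamer may not do this, but stopping early would hide it.

Make two or three further truncations, one deleting the entire adjacent predicted stem-loop. Titrate them in replicate beside the full aptamer and a nonbinding RNA. The shortest binder sets your boundary, even if longer versions fail.

Because a core may fail in new surroundings, build the first sensor with the flanks attached and retest the trims there.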